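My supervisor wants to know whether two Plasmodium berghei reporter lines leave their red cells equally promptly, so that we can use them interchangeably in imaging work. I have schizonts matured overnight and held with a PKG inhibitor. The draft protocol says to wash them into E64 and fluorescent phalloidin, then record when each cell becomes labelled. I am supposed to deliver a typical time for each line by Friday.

The E64 has to come out of the timing dishes. In P. falciparum it can roughly double the wait for vacuole rupture and poration, besides preventing the burst, and it may make unequal lines look alike. That would be a poor basis for calling ours interchangeable. I will time both lines from washout without it, choose the recording window from an E64-free pilot, and use host rupture as the upper bound wherever I miss poration. The evidence is mixed across labs and may not transfer to berghei, so I will check with separate E64 dishes.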